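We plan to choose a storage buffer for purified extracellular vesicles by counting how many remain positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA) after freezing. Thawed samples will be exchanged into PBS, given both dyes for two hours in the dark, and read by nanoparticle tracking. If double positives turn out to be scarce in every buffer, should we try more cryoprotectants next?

Your score depends on two labels working at once on the same tiny object. Even when labels have different targets, one can get in the other's way or dim its light, and the instrument then records an intact particle as negative.

For your pair, the vulnerable label is known to be MitoLite. Adding it together with ConA can erase nearly all its signal, possibly through blocked access or quenching, though neither is proven. The double positives go with it, so you could reject a buffer that preserves vesicles perfectly well.

Before trying new additives, change the staining so that MitoLite goes in first. Titrate each dye alone, then add 1 µL of MitoLite to 10 µL of vesicles at about 1 × 10¹⁰ particles/mL. Leave them in the dark at room temperature, taking an hour as a starting guess. Add 1 µL of ConA without washing, continue to two hours in total, and dilute to 1 mL with PBS.

Try this on one unfrozen preparation, alongside unstained, single-stained and simultaneously stained aliquots, matching volumes, dye concentrations and exposure times as closely as you can. In each channel, divide the fluorescent concentration by the scatter concentration, and compare that fraction with the single stain's. If sequential staining still loses more than replicate variation explains, lengthen the first incubation or use less ConA before you rank the buffers.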